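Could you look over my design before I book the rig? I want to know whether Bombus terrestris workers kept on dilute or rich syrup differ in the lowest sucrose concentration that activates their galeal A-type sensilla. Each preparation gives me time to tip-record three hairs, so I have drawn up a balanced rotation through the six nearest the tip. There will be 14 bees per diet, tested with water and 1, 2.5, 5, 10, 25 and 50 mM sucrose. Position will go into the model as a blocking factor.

Drop the rotation and use hairs 1, 2 and 3, numbered from the tip, in every bee on both diets.

Hairs 4–6 fire more to water, and those spikes cannot be sorted from the main sugar neuron's. Your blocking factor assumes that this extra firing is constant. However, even nonstimulating sugars shut it down above roughly 10 mM, and sucrose probably does too. Lost water spikes would then cancel gained sugar spikes just where you expect the threshold. Balancing merely spreads that error across both diets.

1. In a pilot, check water at all six positions and run a lactose series to track the remaining background, since evidence for the positional pattern is limited. Fix positions before viewing sucrose responses.
2. Present water and then sucrose, with contacts at least three minutes apart.
3. Count spikes 0.1–1.1 seconds after contact, removing the extra spike from doublets under 2.5 ms.
4. For each diet, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor.
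5. Report the lowest step exceeding water after multiplicity correction, plus the step below. Test the diet difference through a diet-by-concentration interaction in a joint model.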